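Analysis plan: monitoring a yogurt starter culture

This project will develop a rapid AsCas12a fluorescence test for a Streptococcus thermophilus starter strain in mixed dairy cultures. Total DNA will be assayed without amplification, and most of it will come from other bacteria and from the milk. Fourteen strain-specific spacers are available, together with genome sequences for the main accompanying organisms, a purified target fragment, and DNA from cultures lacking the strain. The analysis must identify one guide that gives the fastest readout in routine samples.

A quick ranking by speed on purified target, or by fewest matches in the accompanying genomes, could name the wrong guide. Non-target DNA detains the enzyme at sites with both a PAM and a seed match. The cost depends on the duration of each encounter as well as their number, so guides with the same count can differ severalfold in their slowdown. Where the DNA is AT-rich, low counts also favor GC-rich seeds, which can be more inhibited.

Candidate ranking. The seed will be defined as the first eight spacer bases adjoining the PAM, read from the guide strand. We will tabulate its purine, GC and uracil fractions. The main criterion will be high purine content, about five or more of eight bases, followed by low GC content arising chiefly from adenine. Pyrimidine-rich seeds will rank low and uracil-rich seeds lowest. Counts of matching sites will serve as a supporting criterion, especially where they involve abundant repeats. Five guides will advance.

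Measurement. Each guide will be run in triplicate on the target fragment, both in buffer and with strain-free culture DNA at the concentration used in routine samples. The target will be held at its expected working level. Each condition will have its own no-target control, and reactions will be followed to their plateau.

Calculation. After control subtraction, the half-time will be taken as the time at which fluorescence reaches half of the plateau. We will report both half-times, their spread across replicates, and the slowdown, r = (half-time with culture DNA) / (half-time in buffer).

Decision. The guide with the shortest half-time in culture DNA will be selected. The ratio r will describe robustness only.

Limitations. Support for the composition criteria is narrow, being confined largely to nanomolar target in synthetic random DNA. Our genomes are compositionally biased and our target may be much scarcer. We will therefore make no rate predictions from composition, and measured half-times will override the initial ranking.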